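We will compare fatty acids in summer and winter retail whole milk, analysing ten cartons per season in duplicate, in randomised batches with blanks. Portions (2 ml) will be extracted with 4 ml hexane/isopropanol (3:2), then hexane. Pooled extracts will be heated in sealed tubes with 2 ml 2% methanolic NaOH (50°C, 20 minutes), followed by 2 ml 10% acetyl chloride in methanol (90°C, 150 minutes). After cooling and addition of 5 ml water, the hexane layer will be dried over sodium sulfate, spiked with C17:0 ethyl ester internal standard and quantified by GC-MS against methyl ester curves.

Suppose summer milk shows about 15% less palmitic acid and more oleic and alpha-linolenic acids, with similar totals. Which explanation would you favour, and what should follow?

Before crediting the cows, consider whether the method could treat the two milks differently. Your internal standard goes in last, so it remains an ethyl ester and corrects for final volume and injection, but not extraction or methylation losses. Recovery from wet milk may be incomplete, making absolute concentrations low. However, palmitic and oleic acids largely share the same triglycerides and globules, so losses would move them together. They wouldn't plausibly lower one by 15% while raising the other at similar totals.

Isopropanol carried into the reaction can also form isopropyl esters, which your methyl ester curves would miss. Methanol is in considerable excess and more reactive, though, and the diverted fraction should be similar for C16 and C18 acids in both seasons, so it cancels in the comparison. Nor should the base defeat the acid step, since roughly 2.8 mmol of acetyl chloride comfortably exceeds 1 mmol of NaOH.

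I'd favour a real seasonal difference in feeding, with more fresh grass in summer and more conserved forage and concentrates in winter. Grass is rich in alpha-linolenic acid. A little escapes the rumen, while much is hydrogenated to stearic acid, which the udder desaturates to oleic acid. The greater long-chain supply also reduces mammary synthesis of palmitate.

Go ahead, and report each acid as a share of the total, checking recovery with a triglyceride spike if absolute amounts matter. Retail cartons can't prove the dietary cause, so ask suppliers about feeding and milk origin, and look for higher summer vaccenic acid and cis-9, trans-11 CLA. Use base-only methylation for CLA, because prolonged hot acid isomerises it.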